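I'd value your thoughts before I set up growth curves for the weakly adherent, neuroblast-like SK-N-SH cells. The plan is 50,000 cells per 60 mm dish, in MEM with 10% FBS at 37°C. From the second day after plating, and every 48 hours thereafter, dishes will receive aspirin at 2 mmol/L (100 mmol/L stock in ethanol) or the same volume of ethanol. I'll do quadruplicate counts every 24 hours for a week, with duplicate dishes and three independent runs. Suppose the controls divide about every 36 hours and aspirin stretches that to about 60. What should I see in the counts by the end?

You should see both sets of dishes growing, with the aspirin dishes ending at roughly 40% of the control count after five days of treatment, which is day seven from plating.

Let me work that through. Allowing for some settling after plating, you might have roughly 100,000 cells per dish when dosing starts on day two. The next 120 hours give the controls 3.3 doublings, or a tenfold increase, to about a million. The aspirin dishes manage two doublings, reaching about 400,000. If you count for a full seven days after the first dose, the increases become about 25-fold and sevenfold, leaving aspirin at just under 30% of control. A 60 mm dish has about 21 square centimetres, so crowding should only start to matter towards the end of that longer schedule.

Could 2 mmol/L aspirin simply be killing cells and passing for slower division? It would need to remove roughly a sixth of them every day to produce that gap by itself. But this concentration is around the salicylate level reached in high-dose anti-inflammatory treatment, and in serum-containing cultures it tends mainly to slow growth, with extensive killing more typical of higher concentrations. More to the point, the longer division time you're supposing already accounts for the whole gap, and the treated population would still be quadrupling. I wouldn't change the prediction for it. Trypan blue on the counted cells, including any floaters, will document viability with little extra work.

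The dosing does put 2% ethanol in the medium, which is high, but both arms get it, and I'm taking your 36 hours as the rate in those vehicle dishes.

Plot the counts on a log scale and fit each independent run from the first dose onwards. You should get two nearly straight, diverging lines, with the aspirin slope about 60% of the control slope.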